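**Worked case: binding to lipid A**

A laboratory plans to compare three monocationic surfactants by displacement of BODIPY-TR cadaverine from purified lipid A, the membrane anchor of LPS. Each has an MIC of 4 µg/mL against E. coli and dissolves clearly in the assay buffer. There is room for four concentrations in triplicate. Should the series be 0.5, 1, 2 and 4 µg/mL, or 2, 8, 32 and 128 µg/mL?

The broad series assumes that a self-assembling material will, at worst, stop giving more response. Yet high loading can create aggregates that withdraw something from measurement. A gel film overloaded with a poorly soluble drug can deliver a smaller mass than a lightly loaded film, probably because drug precipitates before escaping.

Here the surfactant supplies the loading, and the freed dye is what may go missing from the measurement. If so, the upper points would understate binding, perhaps unequally enough to reverse the ranking.

With whole LPS, these surfactants can displace much of the dye at a quarter of the MIC, while fluorescence can drop from about twice the MIC. Self-quenching in mixed micelles is the probable cause. Clear solutions and concentrations below the critical micelle concentration offer no assurance. The evidence is limited, and lipid A may turn at a different point or not at all.

Choose 0.5 to 4 µg/mL, but first titrate one surfactant up to 16 µg/mL with lipid A present, since a lipid-free control cannot form mixed micelles. A fall beyond replicate error would indicate suspected quenching. Set the final four concentrations below any such fall, and compare at equal molarity.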